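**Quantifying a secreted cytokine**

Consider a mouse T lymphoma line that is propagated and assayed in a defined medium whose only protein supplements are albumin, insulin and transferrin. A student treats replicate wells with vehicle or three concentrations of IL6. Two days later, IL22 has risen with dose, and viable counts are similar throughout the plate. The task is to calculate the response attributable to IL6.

When lymphocytes are maintained with IL7, that supplement can magnify IL6-induced IL22 without raising the baseline. Such cultures need washing, followed by stimulation with and without IL7 and a count of surviving cells.

This line, however, grows and is tested without IL7 or any other cytokine supplement, so ordinary subtraction is appropriate. At each concentration, take mean IL22 in treated wells minus mean IL22 in vehicle wells. Plot the differences against dose, with uncertainty from independent cultures. The similar counts indicate that cell number does not explain the increase.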